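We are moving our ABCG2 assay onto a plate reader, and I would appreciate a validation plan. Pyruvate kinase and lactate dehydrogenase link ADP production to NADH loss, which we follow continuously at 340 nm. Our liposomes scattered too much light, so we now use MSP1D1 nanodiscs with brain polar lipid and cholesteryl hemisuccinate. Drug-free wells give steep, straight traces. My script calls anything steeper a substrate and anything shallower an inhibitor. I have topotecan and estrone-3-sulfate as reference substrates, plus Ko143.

Change the expected answer for topotecan before you run anything. In these discs it should give a shallower trace than vehicle, although it is transported and stimulates ABCG2 in liposomes. Estrone-3-sulfate should still steepen the trace, however fast the baseline looks. Your script would therefore misclassify a reference substrate in a perfectly good assay.

With any readout, the rate is roughly v = (1 − f) × v_empty + f × v_loaded, with f being the share of transporters cycling with drug. Nanodiscs raise v_empty, so a loaded cycle that was the faster one in liposomes can become the slower one. Bulky topotecan probably delays the domain closure that hydrolysis requires.

1. Rename the script's outputs "raises hydrolysis," "lowers hydrolysis" and "no clear change."
2. On one preparation, run vehicle, each substrate at 50 µM, and Ko143. Use 37 °C, 2 mM ATP, 10 mM MgCl₂ and matched solvent.
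3. Include transporter-free wells for each compound, since topotecan absorbs at 340 nm. Add ADP to separate wells to verify that the coupling enzymes keep up with each drug present.
4. Convert blank-corrected slopes to ATP per transporter per second, using an NADH standard curve and one NADH per ATP.
5. Run concentration series to establish the size of each effect, then confirm the directions with independently assembled discs.
6. Repeat in proteoliposomes, using a phosphate assay if scattering interferes. Compare absolute rates too, because slowed discs may still outrun stimulated liposomes.
7. Call a compound a substrate only after measuring its own ATP-dependent uptake into vesicles. Competition with a labeled probe is insufficient.

Your own replication matters because the reversal is thinly documented, and sterol differences may contribute alongside the scaffold. Slower closure remains an inference, so do not predict new compounds from size alone or assume that other transporters will behave this way.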